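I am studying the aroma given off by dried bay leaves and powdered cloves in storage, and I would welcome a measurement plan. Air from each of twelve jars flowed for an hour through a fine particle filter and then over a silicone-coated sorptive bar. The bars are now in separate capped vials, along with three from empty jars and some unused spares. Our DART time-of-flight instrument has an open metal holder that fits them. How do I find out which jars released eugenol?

The first thing to settle with dried botanicals is whether any plant solid will enter the hot gas. Bare leaves can scorch and shed into the inlet, just as powders can scatter, which is why milligram portions of either are run in the tip of a clamped filter-paper cone. Your bars sat downstream of a particle filter and carry only absorbed vapour. They have no plant debris to lose, so expose them directly in the open holder.

1. Keep the vials cool and closed until each measurement, since volatile compounds escape. Handle the bars with clean forceps.
2. Calibrate the spectrometer in positive mode with your usual helium flow. Start near 200 °C, staying within the manufacturer's limit for the coating.
3. Record the empty holder and a conditioned spare bar. Silicone gives background ions of its own, which you need to recognise.
4. Load another spare with a little dilute eugenol standard and let the solvent evaporate. Look for the protonated molecule near m/z 165.091, and note any accompanying ions.
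5. Use further standard loadings to choose a position, temperature and exposure time. Let the gas sweep the coating without the bar blocking the inlet. Settle this before using real samples, because each exposure depletes them.
6. Once the background has recovered, run the three bars from empty jars. They reveal contributions from the air, tubing and filters.
7. Measure the twelve sample bars in random order under identical conditions, checking the empty holder between them.
8. Repeat the standard at the end to check for drift.

Count a jar as a presumptive positive when its bar matches the standard and clearly exceeds the empty-jar controls. Accurate mass cannot separate eugenol from isoeugenol, so confirm important assignments by GC-MS. A negative means only that the bar collected too little to detect.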